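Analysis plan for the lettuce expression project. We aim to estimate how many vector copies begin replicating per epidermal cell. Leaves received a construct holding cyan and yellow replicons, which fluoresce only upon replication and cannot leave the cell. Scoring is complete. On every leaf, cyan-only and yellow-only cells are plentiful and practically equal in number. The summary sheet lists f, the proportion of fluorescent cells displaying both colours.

A hasty conversion of f would understate founder number if one colour founded less often, as can happen even on a shared construct. That imbalance would leave one single-colour class larger than the other. Ours match on every leaf, so the standard equal-share conversion applies.

We will calculate the Poisson mean for each leaf as λ = 4 artanh(f) and obtain intervals by bootstrapping whole leaves. We will report λ alongside the colour share of one half and the mean per fluorescent cell, λ/(1 − exp(−λ)).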